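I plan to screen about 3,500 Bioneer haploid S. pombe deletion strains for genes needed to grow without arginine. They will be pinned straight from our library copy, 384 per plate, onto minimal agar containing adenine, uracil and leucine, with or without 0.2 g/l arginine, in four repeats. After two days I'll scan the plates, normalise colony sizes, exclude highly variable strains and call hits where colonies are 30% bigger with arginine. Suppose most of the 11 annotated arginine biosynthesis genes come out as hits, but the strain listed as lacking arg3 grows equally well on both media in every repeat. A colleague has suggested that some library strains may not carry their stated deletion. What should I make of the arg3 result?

A deletion library is made by replacing each gene with a G418 resistance cassette, then storing and repeatedly copying the strains in plates. A position can end up holding the wrong strain, a mixture, or a resistant strain that retains an intact copy of the gene. Pinning carries any such error into every repeat, so four agreeing repeats show that the material behaves consistently without confirming its genotype.

The arg3 gene encodes ornithine carbamoyltransferase, which converts ornithine to citrulline. S. pombe has no effective bypass for this step, and a true deletion needs arginine. Adenine, uracil and leucine will not rescue it. Stored nutrients or medium carried over on the pins can support a little growth, but the other arginine mutants had the same opportunity and still scored as hits. A complete block should clear your 30% threshold easily.

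Your colleague is therefore very probably right: the cells growing at that position most likely have a functional arg3 gene. Treat this as a suspected false negative, and do not report arg3 as dispensable.

Check the plate map and the raw images first, to confirm that both colonies really grew well. Then streak the stock on rich medium and test several single colonies with and without arginine. Run PCR across both cassette junctions and within the arg3 coding sequence, with wild type as a control. The internal PCR matters because correct junctions can coexist with a second, intact copy, and G418 resistance alone does not tell you which gene was deleted. If the stock is mixed, recover the true mutant. Otherwise, obtain or make a verified deletion, which should fail to grow without arginine.

Recovering most of the known pathway shows that the screen works. However, other genes could be missed in the same way, so verify any strain on which an important conclusion rests, whether positive or negative.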